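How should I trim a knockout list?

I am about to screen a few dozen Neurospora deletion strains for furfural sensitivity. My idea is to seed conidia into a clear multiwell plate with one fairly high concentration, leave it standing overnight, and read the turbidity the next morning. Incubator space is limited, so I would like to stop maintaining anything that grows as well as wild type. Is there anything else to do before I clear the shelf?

Best answer: Put the same strains on furfural agar before you clear anything. A Neurospora deletion can be plainly sensitive there and yet keep pace with wild type in standing liquid, so your morning reading could cost you a real hit.

Give the colonies several days, since a strong dose can hold even wild type still for nearly two. Once they recover, measure extension, divide by that strain's rate without furfural, and compare the result with the wild-type ratio. That allows for strains that are always slow.

Use 0, 15, 30 and 60 mM in both formats, as some mutants stand out only midway up the range and others only at the top. Read the wells repeatedly against furfural-matched blanks so that you get lag as well as final growth. Also count germinated conidia at four and six hours, with and without 30 mM, because both growth tests can miss that defect.

Hang on to anything that differs repeatably on even one measure, and clear out the rest.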